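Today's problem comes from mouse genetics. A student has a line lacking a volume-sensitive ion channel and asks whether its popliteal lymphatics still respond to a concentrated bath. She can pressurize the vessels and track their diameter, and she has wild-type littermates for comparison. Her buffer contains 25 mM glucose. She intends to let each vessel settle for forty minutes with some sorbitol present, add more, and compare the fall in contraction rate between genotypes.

She should test her glucose first, then replace the sorbitol with brief exposures to mannitol. In these vessels, glucose near her level can remove roughly forty percent of the beats by way of KATP channels. Have her compare it with about 5 mM in both genotypes and adopt a non-suppressive concentration.

Why abandon sorbitol? In rat diaphragm lymphatics, it can halve frequency without any osmotic change. Whether mice share that sensitivity is uncertain, so her genotype difference could reflect either sorbitol or osmolarity.

Mannitol needs its own check. After five minutes in glucose-only buffer, she should switch to an equally concentrated mannitol control for twenty, and see how long frequency tracks that of unswitched vessels. The rat preparation is dependable for only about twenty minutes, which her settling period would spend twice over.

So the vessels settle in glucose alone. A five-minute mannitol baseline and one challenge must then fit inside her validated period, scored each minute beside time-matched controls. And she should not assume a fall, since even normal popliteal vessels may not slow with added mannitol.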